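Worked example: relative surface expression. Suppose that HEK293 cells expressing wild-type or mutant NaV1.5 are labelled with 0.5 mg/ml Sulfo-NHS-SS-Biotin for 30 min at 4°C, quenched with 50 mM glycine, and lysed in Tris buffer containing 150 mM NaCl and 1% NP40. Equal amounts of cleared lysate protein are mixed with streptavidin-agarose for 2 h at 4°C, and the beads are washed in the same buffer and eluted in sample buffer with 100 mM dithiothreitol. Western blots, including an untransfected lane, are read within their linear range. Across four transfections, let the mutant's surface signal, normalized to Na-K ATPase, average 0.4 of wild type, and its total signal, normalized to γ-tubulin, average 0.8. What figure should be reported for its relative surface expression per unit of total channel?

The figure to report is 0.5, meaning that the mutant has about half the wild-type surface expression per unit of total channel.

Both signals are already corrected for loading and expressed relative to wild type, so the calculation is 0.4 ÷ 0.8 = 0.5. If the mutant were merely less abundant, with a normal share at the surface, its surface signal would also have been 0.8.

Could unlabelled intracellular channel sticking to the beads distort this? Clearing the lysate and washing in 1% NP40 with 150 mM NaCl should leave little carryover compared with specific biotin capture. Any residue would roughly follow total channel in both samples, nudging the ratio towards 1, so it would not create the deficit. Even if it supplied a tenth of the wild-type surface signal, the corrected figure would be (0.4 − 0.08) ÷ 0.9 ÷ 0.8, or about 0.44, which is still roughly half.

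For presentation, calculate the ratio within each of the four transfections and give the mean with its spread. Total channel is down by 20%, surface channel is down by 60%, and the fraction at the surface is about 50% of wild type.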